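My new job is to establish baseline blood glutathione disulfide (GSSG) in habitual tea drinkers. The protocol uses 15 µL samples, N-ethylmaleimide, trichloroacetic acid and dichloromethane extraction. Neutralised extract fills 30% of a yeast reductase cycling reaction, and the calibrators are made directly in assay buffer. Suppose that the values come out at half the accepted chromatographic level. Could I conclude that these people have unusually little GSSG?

I would be attributing a weak signal to the donors, although their samples and my calibrators reach the cuvette in different liquids. A detector can respond less to the same amount of target when other substances are present. In plasma mass spectrometry, removing sodium can strengthen some amino acid signals, probably because it was suppressing their ionisation.

My equivalent of sodium is probably solvent remaining in the water layer. Ordinary blood would then appear low in GSSG, and I would wrongly credit the tea.

Dichloromethane extraction alone costs the reductase about half its rate, enough to explain the entire supposed result. Chloroform and ethyl acetate cost still more. I will therefore clear the N-ethylmaleimide by shaking 150 µL of supernatant with 750 µL of 1-octanol three times, spinning and removing the upper phase after each. That retains about 95% of the rate with no drying step, and my calibrators will follow the same route.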